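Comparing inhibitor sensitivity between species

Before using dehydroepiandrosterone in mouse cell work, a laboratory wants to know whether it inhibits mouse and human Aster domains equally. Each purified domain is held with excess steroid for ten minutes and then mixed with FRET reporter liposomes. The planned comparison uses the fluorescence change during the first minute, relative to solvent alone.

Change the mixing order before comparing species. A steroid-loaded Aster domain can idle, for longer at higher doses, and then transfer rapidly, so its first minute exaggerates lasting inhibition. The membranes probably absorb the steroid and free the protein.

Give steroid and liposomes two minutes together, then introduce protein, keeping lipid concentration identical. This should remove most of the delay, although each ortholog needs checking in both orders. Once traces start promptly, compare 1 − v(steroid)/v(solvent), using initial slopes minus protein-free drift. Expect only partial inhibition overall from either sequence.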